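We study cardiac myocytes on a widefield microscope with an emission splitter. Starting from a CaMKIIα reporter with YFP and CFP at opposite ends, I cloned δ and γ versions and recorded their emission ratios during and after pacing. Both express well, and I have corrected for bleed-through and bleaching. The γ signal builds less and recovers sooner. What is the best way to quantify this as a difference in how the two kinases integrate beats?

Begin by measuring the size of both reporters. Success with α does not guarantee that δ or γ assembles with two tags. Subunits lacking neighbours lose the phosphorylation that prolongs activity, which could produce your γ pattern on any microscope. Optical corrections cannot remove that. Whether your constructs are affected needs testing.

1. Express each reporter and its singly tagged counterpart separately in HEK293 cells for two days. Sonicate, ultracentrifuge, and run the supernatants on Superose 6 with detection set for YFP.
2. Compare holoenzyme peak areas with later peaks, excluding cleavage on a denaturing gel. Cross-check diffusion against a monomeric control by correlation spectroscopy.
3. Pace cells carrying mutant reporters. Loss of calmodulin binding should silence the response, and T287A should hasten recovery.
4. If small species are abundant, alter linkers or supply untagged subunits, then repeat sizing and pacing.

If the gap persists with both reporters assembled, compare recovery constants and calibrated buildup as kinase properties. Until then, describe a reporter difference that assembly might explain.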